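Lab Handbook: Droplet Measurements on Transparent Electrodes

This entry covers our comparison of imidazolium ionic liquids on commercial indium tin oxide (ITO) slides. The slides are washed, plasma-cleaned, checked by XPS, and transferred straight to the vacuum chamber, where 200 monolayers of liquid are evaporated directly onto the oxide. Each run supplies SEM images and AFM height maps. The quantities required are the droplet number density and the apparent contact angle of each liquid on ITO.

These images arise as arriving ion pairs diffuse over the slide and collect into droplets that grow and merge. On slides topped with thin evaporated carbon, the liquid can also lift or displace that layer, so its survival must be checked before angles are assigned to carbon. Here the liquid lands directly on ITO, the intended surface, and the routine analysis is sufficient.

1. Image all samples at a similar time after deposition, because droplets can continue to merge.

2. Count droplets in several SEM fields and divide by the total area, since one field may be unrepresentative.

3. Level the AFM maps with droplets masked, so that flattening does not reduce their heights.

4. Measure height H and base radius a for round, isolated droplets, and calculate θ = 2 arctan(H/a). The formula assumes a spherical cap, so omit irregular shapes.

5. Report the means and spreads as results for ITO. Include dose, temperature, roughness, and cleaning procedure, because each can affect the droplets.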